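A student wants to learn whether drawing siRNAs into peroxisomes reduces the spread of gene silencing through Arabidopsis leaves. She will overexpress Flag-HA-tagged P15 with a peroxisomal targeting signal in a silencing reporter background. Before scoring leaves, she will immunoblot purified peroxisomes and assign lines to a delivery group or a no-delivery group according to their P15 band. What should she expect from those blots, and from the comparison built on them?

**Question 1. What are the blots likely to show, and how would that affect her groups?**

She should be prepared for plenty of P15 in total extract and very little in peroxisomes, even with an antibody against P15 itself. This fusion can deliver small RNA despite such a weak band. Working lines could therefore land in her no-delivery group. With delivering plants in both groups, a real effect on silencing could shrink or disappear, and she might wrongly conclude that delivery makes no difference.

**Question 2. How should she establish which lines deliver?**

She should follow the siRNA. First, she needs a control line expressing the same fusion without the targeting signal. She then chooses a known cargo and confirms that total RNA from both lines contains it.

Next, she keeps the plants in darkness for 16–20 hours, harvests 20 g of rosettes per sample, and purifies peroxisomes in parallel without freezing the tissue. The preparations should contain similar amounts of hydroxypyruvate reductase, so that unequal recovery cannot explain a difference. She probes both for the cargo.

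Finally, she runs a loading series and uses more peroxisomal protein for the fusion than for the marker. The band may remain hard to see. If she needs it stronger, she can compare tagged and untagged P15 with the same signal, loading and antibody. The tag is only a possible cause, but removing it is the first thing to try if the untagged band is stronger.

**Question 3. What should a working line show, and which plants should she score?**

A working line should have cargo in its peroxisomal fraction while the control does not, whether or not its protein band is convincing. A line with neither detectable cargo nor protein has unproven import and should be set aside. She should keep the lines with signal-dependent cargo and compare their silencing spread with that of the controls lacking the signal.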